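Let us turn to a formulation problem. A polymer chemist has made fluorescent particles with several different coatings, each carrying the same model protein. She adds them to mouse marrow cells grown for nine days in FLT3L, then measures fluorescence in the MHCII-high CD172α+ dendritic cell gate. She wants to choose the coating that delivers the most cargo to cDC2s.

Her brightest coating may simply be the one that precursors prefer. These DC-lineage cells, positive for CD115 and CX3CR1, can occupy about half of that gate. They swallow particles readily but do little to activate naive T cells.

She should add both markers and rank coatings by fluorescence in the CD115− CX3CR1− population, where the functional cDC2s are. Adding CD83 lets her score mature, positive cells apart from immature, negative ones. Precursor uptake belongs in a separate column, because even a large signal there says little about delivery to her intended target.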